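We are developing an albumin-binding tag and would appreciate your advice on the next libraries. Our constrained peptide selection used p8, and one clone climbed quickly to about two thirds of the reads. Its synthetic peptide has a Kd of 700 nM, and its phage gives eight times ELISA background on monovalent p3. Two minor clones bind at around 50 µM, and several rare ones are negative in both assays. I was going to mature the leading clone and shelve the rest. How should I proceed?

Go ahead with the leading clone. Your sequencing and binding measurements agree, and the parent already works without multivalent display.

Shelving assay-negative clones can be costly when even the best hits bind at tens of micromolar and a negative clone has enriched early and taken over. Its enrichment may be the only visible evidence of binding, which justifies mapping it by selection and exploring its untouched loops on p8. Your dominant clone binds at 700 nM, and your negatives are rare, so there is no such candidate to recover.

Build directly on p3. Preserve the cysteines and synthesize the binding-loop codons with 70% parental nucleotide and 10% of each other nucleotide, expecting about half the residues to change. Pan for several rounds while lowering the albumin concentration, and use an albumin-free blocker so that it does not compete for your phage. Sequence the output and retain clones with specific ELISA signals above twice background. Have several made and folded, and choose the final tag by SPR, because equally bright wells can represent very different Kd values.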